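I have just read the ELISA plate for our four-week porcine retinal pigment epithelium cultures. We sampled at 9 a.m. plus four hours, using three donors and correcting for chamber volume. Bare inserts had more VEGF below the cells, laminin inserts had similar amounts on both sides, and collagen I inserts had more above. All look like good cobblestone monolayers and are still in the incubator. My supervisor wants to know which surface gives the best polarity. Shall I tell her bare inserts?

Naming bare inserts now could wrongly dismiss two coatings that support good polarity. Such brief VEGF collections can look balanced or backward on coated membranes even when the cells are correctly oriented.

Fix and cross-section cultures from all three surfaces, then label bestrophin-1. Calculate (summed basolateral fluorescence ÷ basolateral signal area) ÷ (summed apical fluorescence ÷ apical signal area), which exceeds one in correctly polarized cells. Give your supervisor the surface with the highest donor-averaged value, or report a tie if donor scatter covers the gap. The ELISA alone should not overturn that answer.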